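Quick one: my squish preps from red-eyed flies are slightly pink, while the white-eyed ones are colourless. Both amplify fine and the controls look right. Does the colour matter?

No, the colour doesn't matter. The pink is just eye pigment released when you squash the head, which white-eyed flies lack. It can inhibit PCR in concentrated preps, but yours amplify and the controls are right, so carry on. If a red-eyed prep ever comes up weak, dilute it 1:5 or leave the head out next time.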